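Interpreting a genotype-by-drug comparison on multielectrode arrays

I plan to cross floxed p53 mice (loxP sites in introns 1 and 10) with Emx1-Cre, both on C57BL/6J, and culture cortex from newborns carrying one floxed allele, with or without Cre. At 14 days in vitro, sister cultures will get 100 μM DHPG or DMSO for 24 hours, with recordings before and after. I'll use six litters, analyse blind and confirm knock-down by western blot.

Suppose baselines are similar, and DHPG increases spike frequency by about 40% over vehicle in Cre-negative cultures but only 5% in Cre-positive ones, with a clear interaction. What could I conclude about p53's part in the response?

My first question is whether the floxed allele makes the controls abnormal. The loxP sites are intronic, leave the coding sequence intact and sit opposite a wild-type allele. Both groups inherit that allele, and the controls respond clearly. A slight effect on expression might shift the response relative to true wild type, but would not explain why recombination takes it from 40% to 5%.

Cre itself also differs between the groups. It would have to remove most of the drug response while sparing baseline activity, which seems much less likely than an effect of the intended deletion. Cultures carrying Emx1-Cre without the floxed allele would close that gap. Similar baselines also argue against the Cre-positive cultures simply starting at a firing ceiling.

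Provided the blot confirms the reduction, I would conclude that normal p53 dosage in the Emx1 lineage is needed for most of the increase in spike frequency after 24 hours of DHPG, with loss of one allele strongly blunting it. That lineage includes astrocytes as well as excitatory neurons, and deletion begins in the embryo. I would therefore leave open which cells are responsible, and whether p53 acts during treatment or establishes responsiveness earlier.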